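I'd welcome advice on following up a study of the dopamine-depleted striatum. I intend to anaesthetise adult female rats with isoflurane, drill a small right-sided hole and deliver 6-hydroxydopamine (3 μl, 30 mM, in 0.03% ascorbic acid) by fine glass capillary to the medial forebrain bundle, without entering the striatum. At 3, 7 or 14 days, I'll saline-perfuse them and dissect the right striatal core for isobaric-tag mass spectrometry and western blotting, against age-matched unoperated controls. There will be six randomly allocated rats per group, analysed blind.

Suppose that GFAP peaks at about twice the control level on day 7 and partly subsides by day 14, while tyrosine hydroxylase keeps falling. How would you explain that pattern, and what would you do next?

Your controls have had no surgery, so the first question is whether the operation itself could double striatal GFAP. A capillary does provoke gliosis, but mainly within a few hundred micrometres of its track. Yours never enters the striatum, and the bundle injection lies millimetres behind the tissue sampled. Brief isoflurane and a small burr hole are very unlikely to double GFAP throughout the striatal core a week later. Your dose, roughly 15 μg as free base, should meanwhile destroy most of its dopaminergic input.

The pattern is best explained by reactive astrocytes responding to degenerating terminals. Terminal breakdown is intense during the first week, and GFAP takes several days to accumulate. As debris is cleared, the stimulus weakens and GFAP partly subsides. Tyrosine hydroxylase keeps falling because it tracks the cumulative loss of axons and their remaining protein. The decline in GFAP therefore does not imply recovery of innervation.

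Next, I would stain sections at the same times for GFAP, tyrosine hydroxylase and Iba1, to see whether astrocyte hypertrophy and microglial activation follow the denervated territory. Count astrocytes with Sox9 to distinguish more cells from more GFAP per cell, and check whether vimentin and other reactive proteins follow the same course in your proteomic data. A 28-day group would show whether the response resolves or settles at a raised plateau.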